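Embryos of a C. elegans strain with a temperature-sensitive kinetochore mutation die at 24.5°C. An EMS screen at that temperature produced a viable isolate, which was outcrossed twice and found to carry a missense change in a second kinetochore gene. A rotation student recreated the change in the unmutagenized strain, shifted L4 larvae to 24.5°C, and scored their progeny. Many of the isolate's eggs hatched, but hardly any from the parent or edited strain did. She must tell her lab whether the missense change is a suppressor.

A quick verdict of "no" would treat dead embryos as proof that function had not improved, and could throw away a real suppressor.

**1. How could a real suppressor leave so many eggs unhatched?**

Embryos need a minimum level of kinetochore function. The isolate may reach it through the missense change plus other EMS variants retained during outcrossing. The change alone may fall just short at 24.5°C. Its benefit should be easiest to see where the parent is on the verge of surviving, which may be only half a degree cooler.

**2. Which experiment would settle the matter?**

- She should add two strains, the isolate with the change reverted and wild type with the change introduced.
- She should score the parent at 24.5, 24, 23.5°C and onward until larvae begin to appear. This step matters most, because the useful window can be narrow and its position varies.
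- She should fix the series from that threshold to 24.5°C in advance, then assay every strain, including the parent and isolate, at every step.
- She should keep a probe beside the plates and always shift L4 larvae for the same length of time.
- She should calculate each mother's viability as eggs hatched divided by eggs laid, compare strains at the same temperature, and report the whole series.

**3. How should she interpret the counts?**

If the change is harmful by itself, she multiplies the single-mutant viabilities to get a baseline. For instance, 0.20 and 0.80 would predict 0.16 without interaction.

Rescue only on cooler plates shows partial suppression. Loss of rescue in the revertant shows that the isolate requires the change, and better hatching in the isolate than in the recreated strain suggests additional contributors. She should verify rescue with independent edits and, ideally, by watching chromosome segregation. A verdict of "no" requires both that reversion makes no difference and that recreation fails near the parental threshold.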